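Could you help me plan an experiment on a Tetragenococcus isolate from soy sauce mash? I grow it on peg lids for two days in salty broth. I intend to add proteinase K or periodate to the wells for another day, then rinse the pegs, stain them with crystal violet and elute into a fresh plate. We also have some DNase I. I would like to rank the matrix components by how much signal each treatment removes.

First, reserve unstained pegs in every group for attached cell counts, because signal lost may not measure film removed. On pegs, as in wells, absorbance reflects both biomass and dye bound per unit biomass. Protease and periodate can raise it, perhaps by loosening cells that remain attached. The evidence for that mechanism is thin, and your strain may simply disperse.

Second, include the DNase. Extracellular DNA can be the scaffold of a lactic acid bacterial film at two days, and the enzyme can reduce staining even in salty spent broth.

Third, extract matrix from density-matched peg and planktonic cells with cation exchange resin. Read fluorescence near 280 nm excitation and 370 nm emission. Comparable intensities hint that the protein is ordinary surface material, making a fall after protease less certain.

Fourth, follow accumulation over time and stain some pegs at dosing. If the film is still building, your extra day also tests development.

Fifth, prepare complete buffer controls and cell-free pegs for each reagent. Look for SDS in the protease stock, as it can bind the dye.

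Sixth, photograph the pegs before elution to catch any spreading of the stained area.

Seventh, compute R = (treated absorbance − its blank)/(buffer control absorbance − its blank), testing for both rises and falls. A fall implicates the target in keeping or building biomass. With no change, verify that the reagent works in your spent broth. A rise does not show that the target is missing, so do not score it as zero contribution.

Finally, wherever staining rises, sonicate the reserved pegs and count the released cells microscopically. Unchanged or lower counts suggest altered dye binding, while higher counts suggest growth or better survival of rinsing. Apply your conclusions only to this strain and schedule.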